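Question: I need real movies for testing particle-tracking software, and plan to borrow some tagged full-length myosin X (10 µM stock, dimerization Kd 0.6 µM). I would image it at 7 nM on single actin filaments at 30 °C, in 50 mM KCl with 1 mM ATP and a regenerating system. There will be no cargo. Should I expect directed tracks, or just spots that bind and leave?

Best answer: Running out of ATP is the stock concern, and your regenerating system covers it. The thing to notice is that you are taking a self-associating protein through a steep dilution. Concentration changes as fast as you can pipette, whereas binding catches up only as fast as the partners separate, and Kd doesn't specify that speed.

Plugging in 7 nM gives 2% dimer, but your sample starts at 84%. Trust the first figure and you might skip a perfectly good source of test data.

You should get directed tracks if you load promptly. Native full-length myosin X has enough active dimers just after dilution, even allowing for autoinhibition and no cargo, probably because pairs formed in the stock survive for a while. On single filaments, expect about 310 nm/s over 0.8 µm.

Borrow it at 10 µM, and don't let anyone dilute it for you in advance. Mount the actin chamber, dilute, load immediately and film for a few minutes at 5–10 frames per second. Go back to the concentrated tube for each new chamber.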